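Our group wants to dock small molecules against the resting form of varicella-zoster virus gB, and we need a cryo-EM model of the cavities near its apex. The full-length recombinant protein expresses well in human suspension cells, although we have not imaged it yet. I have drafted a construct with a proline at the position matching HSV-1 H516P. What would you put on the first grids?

Image full-length wild type, extracted in DDM/CHS at pH 8. In HSV-1 gB, both closed prefusion and postfusion trimers need straight central helices, so that proline traps an open intermediate. You could end up docking into the wrong cavities. Wild-type HSV-1 gB stays roughly 80% closed, but this may not transfer to your protein, so subclassify in three dimensions and look for straight helices beneath a sealed apex. If you need uniformity, use that closed map to design a proline-free disulfide corresponding to HSV-1 S392C/A527C, and check it against wild type.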